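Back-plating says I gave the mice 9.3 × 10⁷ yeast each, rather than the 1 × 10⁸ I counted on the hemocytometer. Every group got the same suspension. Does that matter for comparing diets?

No, that doesn't matter. Every group received the same suspension, so the small difference applies equally to all diets and can't bias the comparison.

It's also very good agreement. A count of 100 to 200 colonies carries about 7 to 10% sampling error alone, and plating tends to read a little low because dead cells don't grow and a mother with an attached bud forms one colony.

Carry on, and report a target dose of 1 × 10⁸ cells, with 9.3 × 10⁷ CFU per mouse confirmed by back-plating. Use the same preparation for later cohorts, without adjusting for the gap.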